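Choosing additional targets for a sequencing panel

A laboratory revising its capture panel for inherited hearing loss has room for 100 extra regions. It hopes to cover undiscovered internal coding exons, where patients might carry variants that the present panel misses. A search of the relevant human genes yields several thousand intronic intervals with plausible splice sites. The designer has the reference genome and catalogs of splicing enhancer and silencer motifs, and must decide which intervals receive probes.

Probes are best spent on intervals that contrast with adjacent intron, as genuine exons typically do. Density within an interval alone confuses this signal with regional composition, above all for silencers.

Each catalog is scored as (De − Di) / max(De, Di), defined as zero when both vanish. De is the proportion of bases covered by motifs, excluding the interval's first and last 3. Di is that proportion across two 100-base flanks, set back 20 bases upstream and 6 downstream. Priority goes to intervals scoring above zero for enhancers and below zero for silencers.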